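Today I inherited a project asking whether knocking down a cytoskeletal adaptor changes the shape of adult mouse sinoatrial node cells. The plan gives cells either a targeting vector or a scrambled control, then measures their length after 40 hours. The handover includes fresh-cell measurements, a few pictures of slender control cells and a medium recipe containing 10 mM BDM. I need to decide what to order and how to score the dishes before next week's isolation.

My controls have to hold their shape, or I could be looking for a knockdown effect in cells that have already collapsed. BDM is unlikely to give me that. Across a dish, length and spindle fraction fall by 40 hours just as they do without an uncoupler. Those slender controls could simply be the rare cells that escape.

So I'll order (S)-nitro-blebbistatin and use it at 20 µM, in both the plating medium and the serum-free vector medium, to protect both measures. Plain blebbistatin at roughly 6.5 µM would protect length, but its small loss of spindles could blur my endpoint.

I can't take this on trust, since the evidence is narrow and reports from different labs conflict. I'll first divide about three isolations among both drugs, BDM and no additive.

For scoring, I'll photograph random wide fields at 0 and 40 hours and calculate 100 × elongated cells / all cells. I'll trace midline lengths with rounded cells included, say so in the methods, and log cells per field in case the knockdown causes detachment.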